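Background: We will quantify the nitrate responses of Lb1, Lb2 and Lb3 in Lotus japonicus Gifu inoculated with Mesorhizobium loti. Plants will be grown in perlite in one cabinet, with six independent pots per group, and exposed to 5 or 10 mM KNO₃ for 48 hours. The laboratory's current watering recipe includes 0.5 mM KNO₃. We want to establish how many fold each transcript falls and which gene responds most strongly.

The choice of baseline matters most, so nitrate will be omitted from the watering recipe. Although 0.5 mM is compatible with nodulation, two days of it can take away more than half of Lb1 transcripts and around a third of Lb3. Using it for controls could understate repression about twofold and distort the order of the genes.

1. Every pot will receive nitrogen-free Broughton and Dilworth medium for four weeks from inoculation, with nodules supplying the plants' nitrogen.
2. For the closing 48 hours, pots will be randomized to 0, 0.5, 5 or 10 mM KNO₃, or to nitrate-free KCl matching the high doses.
3. All nodules will be picked at the same age, because Lb1 and Lb2 decline during maturation.
4. Each gene will have its own assay. One Lb1 primer will target the 3′ untranslated region, and one Lb2 primer the 5′ untranslated region.
5. Efficiency-corrected quantities will be divided by the geometric mean of ubiquitin and eIF4A, provided both prove stable. We call this normalized value E.
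6. Fold repression will be E(0 mM) / E(dose), with confidence intervals calculated on the log scale across pots. Genes will be compared on these values.
7. The fraction removed by the recipe's dose will be f = 1 − E(0.5 mM) / E(0 mM). Multiplying fold repression by (1 − f) will show what a low-nitrate reference would have yielded.
8. We will check that KCl leaves expression near the untreated level and that class 1 phytoglobin rises at the high doses, which would argue against general RNA loss.

Conclusions will be confined to transcripts. The effect of continuous growth at 0.5 mM is uncertain, so any comparison with the laboratory's earlier data will require an extra group watered with the old recipe throughout.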